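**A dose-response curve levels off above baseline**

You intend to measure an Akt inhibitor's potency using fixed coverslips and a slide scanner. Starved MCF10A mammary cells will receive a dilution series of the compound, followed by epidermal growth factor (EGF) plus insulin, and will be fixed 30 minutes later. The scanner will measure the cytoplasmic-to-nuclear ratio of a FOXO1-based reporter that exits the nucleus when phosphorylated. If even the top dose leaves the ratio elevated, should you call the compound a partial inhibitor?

**Diagnosis.** That curve would not justify the label. In starved MCF10A cells stimulated with EGF plus insulin, the reporter's response during approximately the first hour cannot be attributed solely to Akt. Fixation preserves that ambiguous signal, and a single snapshot gives you no later frames to fall back on. An effective compound could therefore look incomplete.

**Correction.** Changing the fixation time matters most.

1. Prepare coverslips for several times beyond the first hour, such as 2, 9, 16 and 24 hours.
2. At each time, include vehicle, unstimulated cells given medium alone, and separate titrations of two established Akt inhibitors, such as MK2206 and ipatasertib.
3. Identify the period in which each established inhibitor suppresses the response seen with vehicle.
4. Select an endpoint inside that period. Prefer one beyond eight hours, because the reporter may sit at its ceiling for the first 4–8 hours and conceal moderate inhibition.

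Repeat the dilution series at the validated endpoint, and estimate potency from that curve.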